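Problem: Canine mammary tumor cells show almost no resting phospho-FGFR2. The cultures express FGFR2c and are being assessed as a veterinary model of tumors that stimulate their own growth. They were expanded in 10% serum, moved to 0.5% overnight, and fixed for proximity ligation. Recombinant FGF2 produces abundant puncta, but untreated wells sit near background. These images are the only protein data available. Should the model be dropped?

Dropping it now could discard cells whose loop you interrupted. Starvation can lower their own FGF2 while leaving the response to recombinant ligand intact. Repeat with 16 hours in 10% serum as the main condition and 0.5% alongside. In each, stain unstimulated cells for FGF2 and count puncta per nucleus with and without an FGFR inhibitor. Believe the starved negative only if FGF2 holds up. Confirm full-serum activity by FGF2 neutralization and knockdown, since serum can contain activators. Findings vary among labs, and some FGF loops survive starvation, so let this comparison decide for your dog cells.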